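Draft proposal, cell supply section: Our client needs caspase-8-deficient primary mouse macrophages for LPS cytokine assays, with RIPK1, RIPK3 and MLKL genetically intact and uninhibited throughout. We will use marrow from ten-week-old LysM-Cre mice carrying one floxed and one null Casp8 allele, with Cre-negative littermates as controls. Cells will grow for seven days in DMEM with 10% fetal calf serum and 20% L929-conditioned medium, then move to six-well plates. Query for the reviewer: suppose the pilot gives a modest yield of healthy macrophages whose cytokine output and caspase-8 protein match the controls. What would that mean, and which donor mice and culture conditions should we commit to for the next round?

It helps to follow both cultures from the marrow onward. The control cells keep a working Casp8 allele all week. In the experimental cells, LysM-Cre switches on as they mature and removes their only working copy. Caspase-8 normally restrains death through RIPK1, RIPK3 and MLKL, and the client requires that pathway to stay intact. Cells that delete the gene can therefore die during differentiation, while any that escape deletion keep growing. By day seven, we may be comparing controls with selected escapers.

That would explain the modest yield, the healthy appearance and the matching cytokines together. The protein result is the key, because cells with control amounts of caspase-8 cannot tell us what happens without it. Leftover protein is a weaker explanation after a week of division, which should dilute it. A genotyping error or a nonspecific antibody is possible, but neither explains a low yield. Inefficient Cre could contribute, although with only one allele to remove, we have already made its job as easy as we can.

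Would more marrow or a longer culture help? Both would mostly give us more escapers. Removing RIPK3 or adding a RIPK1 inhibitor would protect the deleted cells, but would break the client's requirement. What if we have made Cre's job too easy? Follow a progenitor in which it fires early. With one floxed copy, that cell loses caspase-8 at a stage when myeloid cells need it. With two, it may keep a working copy a little longer and finish deleting as it matures. Defined M-CSF could also support it more reliably than L929 medium, whose composition varies.

We could equally imagine a second floxed copy just producing more escapers, so argument cannot settle this. What tips the choice is empirical: flox/flox marrow grown in plentiful recombinant M-CSF can produce deleted macrophages with the death pathway intact. The timing explanation is untested, and we cannot say which change does the work. The evidence is slim and not every laboratory gets the same outcome, so we should check ours.

The pilot would most likely mean that undeleted cells took over. Commit to Casp8 flox/flox LysM-Cre donors with Cre-negative flox/flox littermates, and differentiate in 100 ng/mL recombinant M-CSF without L929 medium. A healthy dish could still mislead us, so confirm caspase-8 protein loss on assay day, and measure cell death alongside the cytokines.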